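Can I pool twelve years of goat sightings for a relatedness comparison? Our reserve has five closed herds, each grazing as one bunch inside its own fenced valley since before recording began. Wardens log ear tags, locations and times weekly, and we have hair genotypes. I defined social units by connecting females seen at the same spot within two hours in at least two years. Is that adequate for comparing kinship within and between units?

Yes, pool them. Accumulating links becomes risky when groups gradually merge or contain families that often live apart, because a link survives whatever happens in other years. You would then inspect each year separately and preserve the original groups. Your fences prevent mergers, and each herd stays bunched, so neither problem applies.

Keep your units. Calculate mean relatedness within units minus that between units, and compare it with the differences from thousands of shuffles of unit labels. Remember that closed breeding can itself make herd mates more closely related.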